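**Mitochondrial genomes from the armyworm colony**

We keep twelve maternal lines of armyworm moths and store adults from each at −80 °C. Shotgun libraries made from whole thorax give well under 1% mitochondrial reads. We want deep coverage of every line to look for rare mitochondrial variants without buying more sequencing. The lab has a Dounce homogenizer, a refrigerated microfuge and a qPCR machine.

Much of the nuclear DNA in moth thorax homogenate stays suspended at 1,000 × g. The next pellet, conventionally called mitochondrial, is therefore no richer in mitochondrial DNA than whole tissue, and possibly poorer.

Run all spins for 10 minutes at 4 °C.

1. Homogenize three thoraces from one line in 1 mL of cold 0.32 M sucrose, 1 mM EDTA and 10 mM Tris-HCl, pH 7.8. Reserve a little as your baseline.
2. Spin at 1,000 × g to remove cuticle and debris.
3. Spin the supernatant at 6,000 × g to remove lingering nuclear material. **Keep the liquid**, because it holds the mitochondria you want.
4. Spin that liquid at 13,000 × g to collect them, and extract DNA from this pellet.
5. Compare mitochondrial-to-nuclear qPCR ratios in both pellets and the baseline to confirm the separation.

These forces may not suit every species. On first use, try 2,000, 4,000, 6,000 and 8,000 × g at step 3, and adopt whichever gives the best final ratio with enough DNA for a library.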